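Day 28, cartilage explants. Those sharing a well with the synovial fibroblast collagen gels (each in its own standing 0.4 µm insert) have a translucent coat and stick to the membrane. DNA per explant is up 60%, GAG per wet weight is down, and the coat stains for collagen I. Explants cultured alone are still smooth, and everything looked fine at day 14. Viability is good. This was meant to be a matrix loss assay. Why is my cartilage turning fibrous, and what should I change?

The coat may well be synovial fibroblasts from the gels. Over about three weeks, fibroblasts can reach a neighbouring standing insert despite 0.4 µm membranes and cover its contents with cells and matrix, which fits the timing, extra DNA and sticking. This may not happen in every system, so check before blaming them. The alternative is the explants' own cells, since soluble factors and serum can push chondrocytes and progenitors to migrate out, divide and make collagen I.

Neither cell shape nor collagen I tells these apart. Before lifting any more explants, image them in place, then stain the well floors, insert walls and both membrane faces for nuclei. Check for tears, medium above the rims and shared forceps. Section what you have and stain with safranin O. If the fibroblasts differ in species, sex or donor, test the coat for that marker. Next time, give them a stable fluorescent label, inspect weekly and stand an empty insert beside a gel. Cells there show crossover, but a clean blank doesn't clear the explants. If cells cross, try hanging inserts or fresh plates at each feed and recheck, or switch to filtered conditioned medium.

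For the next run, use serum-free DMEM with ITS, 0.1% BSA and 50 µg/mL ascorbate-2-phosphate in all groups, adding 1 to 2% serum only if the gels need it. Rest the explants on a thin layer of 2% agarose, or move them at each feed, to discourage attachment. Harvest at days 7 and 14, which is usually enough for aggrecan loss. Include 10 ng/mL IL-1 as a positive control. Resting fibroblasts may drive little breakdown, so if necessary prime the gels with IL-1 or TNF and wash well, treating cell-free gels identically to control for carryover. If you need collagen loss, keep the 28 days, verify separation and use IL-1 plus oncostatin M as the positive control.

Don't take the lower GAG per wet weight as proof of matrix loss, because the coat adds weight with little GAG. Run DMMB on every medium change and report cumulative release as a percentage of medium plus explant GAG, subtracting gel-only wells. You may still rescue this run by comparing GAG per explant, provided the punches were the same size, but state that contact was not excluded.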